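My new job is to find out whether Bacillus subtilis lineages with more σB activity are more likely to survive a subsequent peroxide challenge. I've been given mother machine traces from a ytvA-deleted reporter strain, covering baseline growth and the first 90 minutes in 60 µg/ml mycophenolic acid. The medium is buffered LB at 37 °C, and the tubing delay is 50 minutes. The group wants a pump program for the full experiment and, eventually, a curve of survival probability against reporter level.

The survival curve depends on the cells being primed when peroxide arrives, and these traces end too soon to tell me when that is. Mycophenolic acid takes roughly 190 minutes to bring the reporter halfway up, after which it continues to a lasting plateau. A short pretreatment might suit 40 µM CCCP, with its half-maximal time near 20 minutes and its passing peak. Here it would leave me ranking barely induced cells, and I could wrongly decide that σB has nothing to do with survival.

First I need a run without peroxide. I'll give the loaded cells 10–12 hours to reach uniform growth, then image every 10 minutes through at least 10 hours of drug. For each frame I'll work out (mean signal − baseline)/(maximum − baseline). The challenge belongs where that stays above about 0.9. Seven hours is my placeholder, though it is only extrapolated from a half-maximal time on one setup.

If the pilot agrees, I want drug arriving at 0 and peroxide at +420 minutes. Subtracting our delay gives pump switches at −50 and +370. My predictor will be each lineage's mean over the six frames from +360 to +410, minus its pre-stress baseline. I'll verify that the population trace is flat there.

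I'll define survival beforehand as resumed elongation and division within a fixed recovery period in fresh medium. Then I'll fit a logistic regression of survival on the predictor and check that it holds across separate runs. Dying cells and crowded channels can give false peaks, so I'll fit with and without them, flagging them only from pre-challenge frames. Otherwise the outcome would influence which lineages I keep.

Seven hours of guanine nucleotide depletion might also change survival independently of σB. I'll include pre-challenge elongation rate in the model and challenge DMSO and ΔrsbP lanes as well, before attributing any protection to σB.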